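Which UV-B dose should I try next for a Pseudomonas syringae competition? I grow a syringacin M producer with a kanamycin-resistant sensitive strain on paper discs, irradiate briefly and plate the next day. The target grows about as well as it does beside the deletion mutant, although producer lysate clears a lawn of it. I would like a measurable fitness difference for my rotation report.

Turning up the SOS response with UV is the customary tactic, but it addresses expression when the likely obstacle is getting the protein out. No dedicated lysis gene is known for syringacin M, and in making your lysate you broke the cells open yourself.

Replace the lamp with a dry spell followed by recovery. Let both mixtures establish on their discs for 16 hours at 28°C, using King's B topped with 0.5% agar containing 1 mM CaCl₂. Put the discs in an empty dish inside an airtight tub holding saturated MgCl₂ for 4 hours at room temperature. Expect to lose about 99% of the producers, which is probably how the protein escapes. Without rinsing, lay the discs on new plates at 28°C and count 48 hours after the original spotting.

Your effect size is log10(target CFU with mutant / target CFU with producer), which should exceed zero while undried controls stay close to it. The evidence against UV is thin and other regimens might work, so you could retain one irradiated set to check.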